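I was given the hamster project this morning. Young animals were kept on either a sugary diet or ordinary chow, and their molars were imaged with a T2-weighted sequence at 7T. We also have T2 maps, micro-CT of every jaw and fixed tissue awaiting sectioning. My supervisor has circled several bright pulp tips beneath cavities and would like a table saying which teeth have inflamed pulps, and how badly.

Before trusting those circles, I need to see the chow animals. In young rats, nearly all sound molars have bright horns, and moderate caries looks much the same. If hamsters are similar, counting bright tips would diagnose almost every healthy tooth. The rat evidence is thin and may not transfer, so I will check it as I go.

First, I will sort teeth by micro-CT into sound, middle-third dentin, inner-third dentin and exposed, keeping those with open apices separate. Then I will map how far brightness normally extends in sound molars of the same age.

The reading that matters most is the pattern across adjacent slices. If brightness stays within the normal horn area, I will write "indistinguishable from normal," which leaves early pulpitis possible. If it spreads further through the coronal pulp, I will suspect advancing inflammation. A dark patch around an exposure goes down as possibly severe. I should not rank severity by brightness, since the peak need not rise as inflammation spreads and the worst teeth could come last.

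For a supporting number, I will divide the maximum pulp intensity beneath the lesion by the maximum deep masseter intensity in that slice. Maxima resist the stray dentin that drags down a mean. The region must stay small so that nearby bright pulp cannot mask a dark patch. The T2 maps will tell me whether the muscle is stable across animals and ages.

If the table needs a cutoff, I can try the fraction of coronal pulp above a muscle-normalized threshold, taking both threshold and normal range from sound teeth. I will mark it as unvalidated.

Finally, sound teeth that I have held back must score negative. Matched sections should show CD43- and CD68-positive cells following the spread and collecting in dark patches, provided I can find antibodies that work in hamsters. Any claim of early pulpitis will rest on histology.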